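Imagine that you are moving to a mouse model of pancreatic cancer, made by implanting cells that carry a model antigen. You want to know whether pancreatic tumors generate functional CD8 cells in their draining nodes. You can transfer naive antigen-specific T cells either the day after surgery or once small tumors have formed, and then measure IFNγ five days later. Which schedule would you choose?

Most people would transfer right away, since it is quicker. But in mice with transplanted lung melanoma, that early response can look healthy, while established nodules can drive division with little IFNγ, even in uninvaded nodes. Laboratories differ even there, so for the pancreas this is a risk you must test.

Measure division, IFNγ and nodal tumor separately at both times, with a noninvasive line alongside if you have one. Division with little IFNγ in clean nodes signals the defect. Choose small, established tumors for your main group, and keep the early transfer as a control.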